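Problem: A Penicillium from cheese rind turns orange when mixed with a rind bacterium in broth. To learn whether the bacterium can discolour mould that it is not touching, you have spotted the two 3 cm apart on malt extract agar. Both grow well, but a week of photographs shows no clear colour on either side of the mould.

Most people first switch to minimal medium, but even that supports mycelium dense enough to obscure induction, possibly because each cell receives too little inducer. Instead, pour buffered salts agar with no added carbon or nitrogen. Cut two 15 mm wells, fill each with one organism's growth agar, and inoculate these plugs. Watch the thin hyphae approaching the bacterium for colour before contact. The evidence comes from one other pairing, so grow your mould alone in this layout to confirm that it spreads and that starvation does not turn it orange.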